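Anyone testing an antiviral coating would naturally assume that uncoated steel just sits there. During prolonged wet contact, though, the metal can greatly reduce how much of certain viruses is recovered. A working coating may then score nothing, until both surfaces are compared with plastic.

Parasitologists make a similar assumption about engineered malaria cells that need a drug to keep producing a transport protein. With the drug they grow well, yet their transport can already be defective, possibly from insufficient protein. Removing it then changes little. In each field, the benchmark has already travelled some way toward the result being sought.

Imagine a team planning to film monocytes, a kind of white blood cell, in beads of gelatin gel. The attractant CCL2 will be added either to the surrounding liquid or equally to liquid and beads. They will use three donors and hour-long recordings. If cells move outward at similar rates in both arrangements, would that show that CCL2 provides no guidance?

The evenly dosed bead is this team's bare steel: presumed neutral, but never checked against anything. There is a particular reason to check. Limited evidence indicates that neutrophils, another white cell, drift slightly outward in evenly dosed collagen droplets, possibly because collagen holds on to attractant and leaves less free inside. Whether gelatin and monocytes behave this way needs testing. If they do, the team could dismiss real guidance because it occurs in both groups.

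Equal dosing cannot be taken as proof that no gradient exists. The team should judge direction against beads with no CCL2, first confirming that these show almost no net outward movement. They should also load CCL2 into the beads alone, which ought to turn guided cells inward. The evenly dosed beads remain useful for asking how much faster cells move than without attractant, but their drift should be reported on its own and left unsubtracted.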